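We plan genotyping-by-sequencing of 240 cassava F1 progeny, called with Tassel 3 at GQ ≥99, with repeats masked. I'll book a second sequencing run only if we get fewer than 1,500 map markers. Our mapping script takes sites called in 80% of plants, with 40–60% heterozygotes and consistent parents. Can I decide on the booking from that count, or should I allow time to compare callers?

Basing a decision on a count of discoveries makes me ask whether occasional errors on a vast unchanged background could be supplying them. That can happen with Tassel 3: even at your cutoff, stray heterozygote calls at monomorphic sites may give something like thirty times the spurious SNPs of GATK at GQ ≥20. Your raw list may well contain thousands.

To affect the booking, though, they must reach your marker count. These artifacts typically have few heterozygotes, whereas your script requires at least 192 called plants, of which 77 or more must be heterozygous. A handful of miscalls comes nowhere near that, and at mappable markers the callers are similarly accurate.

You needn't set aside time for a comparison. Run Tassel as planned, read the count from the mapping script, and book the second run if it falls below 1,500.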